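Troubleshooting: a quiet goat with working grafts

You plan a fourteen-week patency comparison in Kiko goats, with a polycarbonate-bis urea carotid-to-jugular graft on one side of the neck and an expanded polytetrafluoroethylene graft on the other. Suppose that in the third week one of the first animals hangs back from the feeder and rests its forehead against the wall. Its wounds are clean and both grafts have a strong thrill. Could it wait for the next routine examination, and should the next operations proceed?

Call the veterinarian now, and hold the next operations until the goat has been assessed. Dullness and head pressing are emergencies regardless of graft flow. A proportion of goats with these two grafts develop narrowing of both jugulars and swelling of the brain in the first four weeks or so, and need euthanasia. Other groups' results are mixed, so confirm what is happening in yours.

Have both jugulars examined by Doppler without delaying care, and apply the agreed humane endpoints. If the goat dies or is euthanized, inspect its brain, veins and graft junctions. Keep its grafts in the patency count, which could otherwise look too good.

Scan the other goats weekly, with a preoperative baseline for new ones. Watch daily for the same behavior, and for head swelling, staggering, blindness or seizures.

For animals awaiting surgery, the first option to try is a single graft with the opposite jugular preserved. You give up pairing and need twice as many goats per graft, without assurance that it prevents the problem. Randomize material and side, and keep those goats on the same weekly scans and daily watch.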